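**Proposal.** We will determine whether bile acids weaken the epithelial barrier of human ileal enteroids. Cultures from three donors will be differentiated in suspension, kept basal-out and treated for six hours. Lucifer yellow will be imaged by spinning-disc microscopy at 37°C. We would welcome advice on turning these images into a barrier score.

**Review.** Any score based on how much probe sits in one place will mix delivery with removal, because quick removal can hide a plentiful supply. At repaired DNA breaks in yeast, a chemical mark of new histones can stay flat while histones are being deposited, probably because enzymes promptly erase it.

Here, open junctions could do the erasing. Differentiated basal-out jejunal enteroids can fill their lumens with Lucifer yellow, probably by apical BCRP efflux, and grow dimmer when junctions open. If ileal cultures behave similarly, a brightness score would label your healthiest samples leaky. The jejunal findings vary among labs, so test each donor line with a loading time course.

Where lumens load, a bright one does not imply a leak, and I recommend scoring retention. Give 100 µM dye for roughly 30 minutes at 37°C, then record lumen-to-bath ratios for about 40 enteroids over 90 minutes in calcium-containing medium. Confirm that the signal drops after 30 minutes with EDTA in excess of divalent cations. Choose a retention cutoff that separates untreated from EDTA-treated enteroids, and report those that never load as ambiguous.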